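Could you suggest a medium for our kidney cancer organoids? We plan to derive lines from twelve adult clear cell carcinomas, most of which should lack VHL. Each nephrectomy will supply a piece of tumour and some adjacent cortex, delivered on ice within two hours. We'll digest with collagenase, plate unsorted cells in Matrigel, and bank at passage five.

Your starting material is a mixture, and you want only one part of it. Whenever populations share a dish, the medium helps decide which takes over, and mutations are an unreliable guide to what each needs. Here normal epithelium could outgrow the cancer and be banked under its name.

VHL loss induces EGFR ligands, so dropping EGF looks selective. Yet these tumours generally need it, for unknown reasons. They can do without A83-01 and R-spondin1, both of which help normal kidney.

Keep EGF at 50 ng/mL and omit those two from the first plating. To confirm the choice, plate equal numbers of tumour and cortex cells in rich medium and in versions lacking one factor each. After two weeks, divide each count by that sample's rich-medium count. Choose omissions that leave the tumour near one while lowering the normal ratio, then test them together over several passages.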